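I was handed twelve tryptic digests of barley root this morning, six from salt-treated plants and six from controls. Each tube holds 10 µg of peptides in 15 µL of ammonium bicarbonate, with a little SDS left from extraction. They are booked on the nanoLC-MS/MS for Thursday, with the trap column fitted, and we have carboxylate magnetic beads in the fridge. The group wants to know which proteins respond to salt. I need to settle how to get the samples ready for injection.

My first question is whether these need a carrier during bead clean-up (SP2). That matters at roughly 10–250 ng, where peptides are lost, probably by sticking to surfaces. At those amounts, with a trap column, I would add 0.01–0.1% mixed-length polyethylene glycol (PEG) beforehand. I would avoid SDS as a carrier, because the concentration that can be tolerated falls as the peptide input falls.

These tubes hold 10 µg each, forty times the top of that range. Surface losses will be a small fraction of the total, and I have no reason to expect extra identifications from PEG. The leftover SDS is something the beads routinely remove. I will run the ordinary clean-up.

1. I will mix hydrophilic and hydrophobic carboxylate beads 1:1, wash them and suspend them at 50 µg/µL.
2. I will add 6 µL of beads to each 15 µL digest, which is enough for 10 µg.
3. I will add 399 µL of acetonitrile, 19 times the aqueous volume, to reach the 95% used for binding.
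4. After mixing by pipette, I will let the tubes stand for 5 minutes, put them on the magnet for 2 minutes and discard the liquid.
5. I will wash twice, resuspending the beads in 500 µL of acetonitrile each time.
6. I will elute twice with 54 µL of 2% acetonitrile and pool the eluates.
7. I will spin them at 20,000 × g for 10 minutes and keep the supernatant, so that stray beads stay out of the LC.
8. I will concentrate the peptides, take them up in our usual acidic injection solution and inject the normal load.

I will process treated and control samples together and randomize the run order. Nothing here calls for an additive pilot, so Thursday's booking stands.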